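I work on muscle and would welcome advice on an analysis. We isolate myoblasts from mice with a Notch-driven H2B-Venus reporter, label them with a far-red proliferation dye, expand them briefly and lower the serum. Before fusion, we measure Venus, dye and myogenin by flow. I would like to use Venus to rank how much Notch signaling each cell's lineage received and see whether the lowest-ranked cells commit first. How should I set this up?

Validate the ranking first, because it assumes that Venus marks signaled founders evenly and survives equally well in every cell state. In B cells, differentiating cells are more often dim than neighbors with the same division count, and some founders are dim despite high Notch target expression. That evidence is correlative and from one line, so muscle needs its own checks.

1. Look at Venus before expansion. If there are two peaks, separate them at the valley.
2. Most importantly, hold generation constant and compare the Venus-low percentage across myogenin bins. An increase could reflect less signaling, dim founders or faster protein removal.
3. Measure Hes1 and Heyl in sorted bright and dim cells. High expression in dim cells puts the ranking in doubt, though it does not prove active Notch signaling.
4. Culture both founder groups separately. Subtract background and compare their signal after n divisions with F0/2^n, where F0 is the initial value. A shortfall suggests extra loss, and an excess suggests new synthesis. Stop where the prediction reaches background.

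If myogenin-positive cells fall short, your ranking could partly be a consequence of commitment.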